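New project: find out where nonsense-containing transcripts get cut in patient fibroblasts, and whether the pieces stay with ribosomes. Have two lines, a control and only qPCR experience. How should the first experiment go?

I'd start by finding the fragments in total RNA and leave ribosomes for the second experiment. SMG6 usually cuts near the premature stop, but XRN1 rapidly destroys the downstream piece, so you'll probably need to deplete XRN1 to see it.

First confirm that your transcript is well expressed and undergoes nonsense-mediated decay. Treat both patient lines and the control with 100 µg/ml cycloheximide or vehicle for four to six hours, and look for a patient-specific rise by qPCR. If the patients are heterozygous, Sanger sequence the cDNA to see the mutant allele recover.

Then transfect all three lines with about 20 nM XRN1 or nontargeting siRNA, using a 10 cm dish per condition, and harvest at 72 hours. Check the knockdown, ideally by western blot. Run qPCR with amplicons upstream of, spanning and downstream of the mutation, using random-primed cDNA. A downstream excess after knockdown suggests a stabilized fragment, though a normal allele can mask it.

To locate the cuts, use ligation-mediated 5′ RACE. Ligate an RNA adapter directly to 2 to 5 µg of DNase-treated RNA with T4 RNA ligase 1. Skip any kit's phosphatase and decapping steps, because you want the existing 5′ phosphates. Reverse transcribe, run nested PCR with reverse primers 150 to 300 nucleotides downstream of the premature stop, and send the products for amplicon sequencing. Expect a cluster of ends, and trust those that recur in three transfections, are scarce in the control and fall with SMG6 co-depletion. If the transcript is too scarce, try a minigene carrying the mutation and a downstream intron in HEK293 cells.

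Once that works, borrow a polysome lab's help to run 10 to 50% sucrose gradients, and assay free, monosome and polysome pools with a spike-in added before extraction. Include an EDTA-treated lysate, in which ribosome-bound pieces should shift toward the top. Avoid the long cycloheximide treatment here, since it blocks the cleavage you're studying.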